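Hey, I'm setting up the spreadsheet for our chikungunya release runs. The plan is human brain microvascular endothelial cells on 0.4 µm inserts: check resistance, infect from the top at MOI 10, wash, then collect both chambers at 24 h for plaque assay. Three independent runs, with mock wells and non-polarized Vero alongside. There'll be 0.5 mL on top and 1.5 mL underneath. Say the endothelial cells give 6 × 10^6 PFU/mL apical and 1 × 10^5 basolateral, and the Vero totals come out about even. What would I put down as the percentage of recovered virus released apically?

The two titres come from different volumes, so they must be converted to totals before comparison. The apical chamber holds 6 × 10^6 PFU/mL × 0.5 mL, or 3 × 10^6 PFU. The basolateral chamber holds 1 × 10^5 PFU/mL × 1.5 mL, or 1.5 × 10^5 PFU. The sixtyfold difference in concentration is therefore a twentyfold difference in amount.

Plaquing efficiency should cancel between the chambers, but two other things affect only one side. The first is the filter, which basolateral virus must cross. Virions of about 70 nm fit through 0.4 µm pores, although some could be delayed or retained. To create this result from equal release, the filter would have to withhold about 95% of the basolateral virus. The roughly even Vero totals argue against that, since they show substantial passage through the same inserts. The control is imperfect because virus can also pass between Vero cells, but even a twofold basolateral undercount would only lower the answer to about 91%.

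The second is leftover inoculum, which was added only on top. Assuming roughly 2 × 10^5 cells per insert, the input was about 2 × 10^6 PFU. Washing that left even 1% would contribute 2 × 10^4 PFU before any decay, under 1% of the apical harvest. That is too little to matter.

The entry should be 100 × (3 × 10^6) / (3 × 10^6 + 1.5 × 10^5), which is 95.2%, or about 95% of recovered infectious virus released apically. In the spreadsheet, use 100 × (apical titre × 0.5) / (apical titre × 0.5 + basolateral titre × 1.5), calculate it for each run, and average the three percentages. Using titres alone would overstate it as 98.4%.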